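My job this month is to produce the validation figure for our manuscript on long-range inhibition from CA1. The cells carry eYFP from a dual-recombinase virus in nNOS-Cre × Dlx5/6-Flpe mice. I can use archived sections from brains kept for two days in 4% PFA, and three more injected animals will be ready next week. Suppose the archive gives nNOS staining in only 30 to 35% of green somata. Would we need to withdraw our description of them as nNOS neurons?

I wouldn't withdraw anything on that number. A third is just what this population gives after such a long, strong fix, and much of the shortfall is nNOS escaping detection. Counting more archived sections would only make the underestimate more precise.

The figure therefore depends on next week's animals. Their brains go straight into 1% PFA for 20 hours, safely under the 24-hour limit. Then I'll cut 50 µm sections and apply Cayman 160870 rabbit anti-nNOS at 1:1000. I expect something near 75%.

My scoring sheet needs three columns, for stained soma, stained dendrites only, and no stain found. Without the middle one, I'd miss some positive cells. Each call must rest on signal inside the eYFP outline.

In the manuscript I can attribute the difference to fixation, but I can't single out concentration, because the time changes too. Nor is all the gained staining proven specific, so I'll omit the primary on some sections and request knockout tissue. I'll hold the wording until the three new brains are scored, and build the figure from those.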